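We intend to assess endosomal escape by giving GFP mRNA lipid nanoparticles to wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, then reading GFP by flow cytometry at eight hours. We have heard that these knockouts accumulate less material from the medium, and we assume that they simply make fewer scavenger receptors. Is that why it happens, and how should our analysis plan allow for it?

Rationale. The deficit is established for a particular pair of lines. There, the knockout accumulates less dextran even when fed, and shows no detectable rise in cholesterol after receiving liposomes with an oxidized cholesteryl ester. Other groups' uptake results are mixed, and mRNA particles may behave differently, so we will test our own cells.

The reason is less secure than the observation. Reduced entry is the better bet for the lipid, but quicker removal would also leave little behind. A general shortage of scavenger receptors does not fit: some are more abundant in the knockout, while another is less so. Albumin uptake is also only slightly reduced. We will therefore apply no correction based on receptors or a general tracer.

GFP output depends on how much mRNA the cells hold as well as on its escape and translation. Dim knockouts at an equal dose would not by themselves demonstrate poor escape.

Procedure.

1. Remove surface-bound particles and measure GFP mRNA by calibrated RT-qPCR at eight hours. Express the load as treated minus vehicle content per milligram of protein. Add an early sample, since mRNA decays during incubation.
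2. Measure dextran accumulation in sister wells for context. The mRNA measurement governs the next step.
3. If the loads agree, compare GFP at the original dose.
4. If the knockout contains less, attempt to close the gap with a matrix of doses and times, including higher knockout doses and corresponding vehicle controls.
5. Compare GFP at several shared loads, allowing equal time for expression. Use electroporated GFP mRNA to check for differences in expression that do not involve endosomes.
6. If no loads are shared, explore another way of delivering the particles, or loading ahead of acute depletion of the factors.

Decision. We will pursue an escape defect only if the knockout makes less GFP at matched mRNA load and the electroporation control does not account for the gap.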